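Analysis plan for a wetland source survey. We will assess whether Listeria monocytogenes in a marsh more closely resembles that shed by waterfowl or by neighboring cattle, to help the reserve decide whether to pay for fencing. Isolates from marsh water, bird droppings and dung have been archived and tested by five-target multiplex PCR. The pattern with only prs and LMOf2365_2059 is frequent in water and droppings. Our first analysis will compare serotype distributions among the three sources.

PCR profiles reflect marker genes, which strains can gain or lose without changing antigens. The two-band profile can thus represent 1/2b, 3b or 7, the 4b clone ST782 lacking LMOf2365_1900, or 1/2a strains that lost lmo0737 and gained LMOf2365_2059. The latter two occur in surface water, so pooling everything as 1/2b could make unrelated populations look alike. Repeat PCR would only reproduce the bands.

Before comparing sources, we will sequence every two-band or unusual isolate and assign serotype by core-genome clustering with references of known serotype, disregarding software PCR-serogroup calls. We will identify clones as well as lineages, because ST782 shares lineage I with true 1/2b. Where sequencing fails, we will use full O and H serology. These assignments will override the PCR and be stored separately with their method.

Remaining isolates will be reported as "PCR profile IIb, serotype unconfirmed," and we will repeat the comparison counting them as 1/2b, 4b and 1/2a in turn. Because natural error rates are unknown, we will report reassigned isolates divided by two-band isolates checked for each source.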